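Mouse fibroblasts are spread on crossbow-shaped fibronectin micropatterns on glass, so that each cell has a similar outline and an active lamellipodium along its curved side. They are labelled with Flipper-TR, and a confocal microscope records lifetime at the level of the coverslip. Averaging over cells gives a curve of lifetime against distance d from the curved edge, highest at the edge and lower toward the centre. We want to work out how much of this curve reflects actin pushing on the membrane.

Start with what a pixel collects. Far inside, it sees adhered membrane with baseline lifetime τ₀. Near the outline, a fraction f(d) of its photons comes from free membrane bending upward, whose lifetime is longer by δ, about 0.25 ns. Actin dynamics add a further term, A(d). Approximately,

τ_untreated(d) = τ₀ + δ·f(d) + A(d).

Because f falls to zero within 1–2 µm, edge minus centre contains δ·f(0) and stays positive even when A vanishes.

Now stop actin dynamics using 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The adhesion effect persists, and the pattern keeps the geometry comparable, so

τ_arrested(d) ≈ τ₀ + δ·f(d).

It follows that

A(d) ≈ τ_untreated(d) − τ_arrested(d).

Evaluate this out to at least 10 µm, and fit its slope from where the arrested curve levels off. Protrusion should produce an approximately linear fall. Without arrested cells, fit only d > 2 µm, where f is negligible.

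To check that δ survives treatment, compare the bottom membrane with plasma membrane segmented about 3 µm higher in both conditions.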